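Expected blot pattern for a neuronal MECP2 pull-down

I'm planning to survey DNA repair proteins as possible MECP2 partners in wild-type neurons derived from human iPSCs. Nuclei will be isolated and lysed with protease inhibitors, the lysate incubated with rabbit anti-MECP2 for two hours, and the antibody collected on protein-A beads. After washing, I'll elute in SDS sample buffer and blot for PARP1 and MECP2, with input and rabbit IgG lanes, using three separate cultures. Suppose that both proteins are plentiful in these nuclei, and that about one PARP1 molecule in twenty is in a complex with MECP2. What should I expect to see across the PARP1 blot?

I'll start with how much PARP1 could reach the beads. With one molecule in twenty bound to MECP2, complete recovery would bring down 5% of it. Allowing for incomplete capture and dissociation during washing, my rough estimate is 0.5–2%. For a plentiful protein, that should be readily detectable if most of the eluate is loaded.

My first concern is extraction, because MECP2 binds chromatin tightly and a gentle, low-salt lysis can leave much of it in the pellet. Nearly all of the complex would have to be lost to erase the band, which is unlikely with ordinary nuclear extraction using salt and shearing or nuclease. The MECP2 blot, at about 75 kDa, would reveal poor recovery.

I also wonder about DNA bridging. Both proteins bind chromatin, and PARP1 binds the DNA ends created during lysis, so shared fragments could bring down extra PARP1 without affecting the IgG lane. Here the complex is assumed to exist, so bridging would strengthen the band without changing the pattern. It would matter for a claim of DNA-independent binding, which I would test with a benzonase-treated aliquot.

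Could the rabbit antibody eluted from the beads obscure the result? Its reduced heavy and light chains run near 50 and 25 kDa, well below PARP1, so I can dismiss that.

I expect a clear PARP1 band at about 113–116 kDa in the input, a band at the same position in the MECP2 pull-down, and little or nothing in the IgG lane, across all three cultures. If you load 5% of the lysate as input and the whole eluate, the pull-down band should be roughly a tenth to a half as strong as the input band. The unbound fraction would show no obvious PARP1 depletion, since at least 95% stays behind.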